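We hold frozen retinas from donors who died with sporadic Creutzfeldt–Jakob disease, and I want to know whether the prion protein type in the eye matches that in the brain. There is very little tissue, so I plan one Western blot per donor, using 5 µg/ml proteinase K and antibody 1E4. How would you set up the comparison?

Spend your tissue on a stronger digest. With 1E4 and 5–10 µg/ml proteinase K, type 1 protein and protease-sensitive abnormal protein can each give a type 2-like band around 19 kDa. That is established in autopsy brain, for type 1 sporadic CJD and a protease-sensitive inherited form. Whether retina does likewise is an open question, but your design could not distinguish that effect from a real difference between eye and brain.

Treat both tissues with 50 µg/ml for an hour at 37 °C, since the true type 1 band dominates in brain above 25 µg/ml. Divide each digest between 1E4 and 3F4 blots. At matched loading and exposure, reference brains must give 21 kDa for type 1, 19 kDa for type 2 and a blank for non-CJD. Only then compare the dominant unglycosylated bands.

A retina with no band may still contain abnormal protein. Thermolysin histoblotting with 3F4 detects it in frozen brain sections (150 µg/ml, 70 °C, one hour), and you could try that beside non-CJD retina. It supplies no type, so restrict your comparison to pairs whose bands survive the stronger digest.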